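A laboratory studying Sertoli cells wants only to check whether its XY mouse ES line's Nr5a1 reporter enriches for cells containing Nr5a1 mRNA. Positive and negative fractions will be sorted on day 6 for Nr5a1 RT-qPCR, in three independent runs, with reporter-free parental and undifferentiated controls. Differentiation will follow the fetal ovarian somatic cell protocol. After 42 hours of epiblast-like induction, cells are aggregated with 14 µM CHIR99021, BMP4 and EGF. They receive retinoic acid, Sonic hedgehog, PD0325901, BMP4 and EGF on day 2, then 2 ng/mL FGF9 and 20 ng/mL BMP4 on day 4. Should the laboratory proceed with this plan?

An ovarian protocol looks an odd choice for an XY line in a Sertoli laboratory, so it matters which part of it you are relying on. It was developed to take mouse ES cells through an epiblast-like state and mesoderm towards fetal gonadal somatic cells. Its early steps imitate development that the two sexes share, and Nr5a1 comes on in the gonadal primordium of both, before Sry directs the supporting cells towards a Sertoli fate. The biology that produces Nr5a1-positive progenitors should therefore still apply to your line.

A Y chromosome could affect what those cells become later, and the low FGF9 dose should not be assumed to make them Sertoli cells. That would matter if you were claiming a cell identity, but you are only asking whether fluorescence enriches for a transcript. For the same reason, Nr5a1 expression in adrenal-like or other steroidogenic cells would not spoil the test, because those cells would be true positives. Adding testis-promoting factors or a lineage marker panel would answer a different question.

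Might day 6 give too few positive cells? Lines differ in their timing and response to CHIR99021, so yield is a risk. Still, that day is a reasonable point for early gonadal progenitors, and RT-qPCR needs only a modest number of cells. The first sort will reveal the yield just as well as a separate pilot would. Reporter maturation and persistence could blur the boundary between fractions, but that is part of the performance you are measuring, and enrichment does not demand perfect agreement in every cell.

Your controls cover the likely ways of being misled. The reporter-free parental cells show how much signal is autofluorescence, the undifferentiated cells provide a baseline, and comparing fractions from the same culture holds the differentiation conditions constant. Consistently higher Nr5a1 mRNA in the positive fraction across three independent runs would support exactly the claim you want to make.

The laboratory should proceed with the plan as written.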